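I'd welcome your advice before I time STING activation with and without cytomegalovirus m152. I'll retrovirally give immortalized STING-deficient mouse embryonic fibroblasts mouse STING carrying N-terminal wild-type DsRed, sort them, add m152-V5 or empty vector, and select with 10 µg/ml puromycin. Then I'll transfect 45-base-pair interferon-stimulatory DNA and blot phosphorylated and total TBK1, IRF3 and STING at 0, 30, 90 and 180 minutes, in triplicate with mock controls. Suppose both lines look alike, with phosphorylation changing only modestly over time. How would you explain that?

The experiment depends on STING resting in the endoplasmic reticulum until DNA arrives. Normally, cGAMP made by cGAS causes STING dimers to oligomerize and travel to the Golgi, where clustered TBK1 phosphorylates itself, STING and IRF3. Because m152 delays this trafficking, its effect is visible only when there is a sharp, stimulus-dependent start.

The tag threatens that requirement. Wild-type DsRed is an obligate tetramer and tends to aggregate. Attached to a dimeric membrane protein, it can cross-link neighbouring dimers into larger assemblies, and clustering is the very switch that controls STING. The fusion is therefore liable to signal without DNA or become trapped in poorly responsive aggregates. This is unlikely to be a small effect, since every STING molecule carries the tag and no endogenous protein remains. Sorting bright cells favours clustering, while prolonged culture can select cells that have dampened chronic signalling. Both lines inherit the same defect, so the empty vector cannot expose it.

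Poor DNA delivery could also flatten the response, but 45-base-pair stimulatory DNA ordinarily activates fibroblasts well within three hours. Inadequate m152 expression is easily checked through V5, but it would not explain the weak induction in the control line.

The likeliest explanation is that DsRed has uncoupled STING from normal regulation, so the result would say little about m152. Phosphorylation already present at time zero and in mock samples, compared with the STING-deficient parent, would indicate constitutive activation, whereas uniformly weak signals with unstimulated red puncta would suggest trapped protein. The construct should be rebuilt with a monomeric tag such as mCherry, or with untagged STING and a separate marker, and sorted for modest expression. Once a quiet baseline and strong DNA response are confirmed, m152 would be expected to delay phosphorylation, probably most visibly at the intermediate times.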